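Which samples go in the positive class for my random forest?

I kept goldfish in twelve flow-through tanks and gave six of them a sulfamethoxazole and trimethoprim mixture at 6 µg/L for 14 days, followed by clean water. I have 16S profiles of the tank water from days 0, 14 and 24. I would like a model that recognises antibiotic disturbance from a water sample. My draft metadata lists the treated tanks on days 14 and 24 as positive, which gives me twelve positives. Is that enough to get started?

Label each date by how far the treated water differs from that day's controls, and provisionally move day 24 out of the positive class. After a low dose, water can resemble controls within a week of washout, even while fish skin stays altered. Half your positives could therefore look like negatives, which invites false alarms and a model that memorises tanks.

Set aside your test tanks first. In the rest, subsample to equal read depth, calculate Bray–Curtis dissimilarities and run PERMANOVA separately for each date, permuting whole tanks. Compare treated-to-control distances with control-to-control and baseline distances. Read R² too, remembering that chance alone averages 1/(n−1), or 0.14 for eight tanks.

Baseline and control samples are undisturbed. Day 14 is positive once you confirm divergence, since low doses can take two weeks to show. Day 24 is positive only if excess divergence remains, and should be omitted if ambiguous. Record exposure history separately.

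These timings rest on little evidence, so check that scores in your test tanks rise with dosing and fall afterwards.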